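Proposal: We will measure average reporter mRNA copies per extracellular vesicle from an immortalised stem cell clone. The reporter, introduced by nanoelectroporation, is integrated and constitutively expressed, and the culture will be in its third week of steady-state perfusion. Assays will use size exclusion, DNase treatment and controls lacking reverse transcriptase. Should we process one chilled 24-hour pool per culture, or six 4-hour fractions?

Review: Most readers will worry about DNA posing as transcript, but your DNase step and controls cover that. More interesting is the long interval without a sample, which can conceal a disturbance from which a system recovers. An aortic clip in a pregnant rat, for instance, nearly stops flow at first, yet deficits look milder days later, probably through compensation. Likewise, freshly porated cells can load vesicles best at around 8 hours, with later particles diluting the harvest.

That problem requires a recent trigger. Your cells are weeks beyond any pulse and at steady state, so the start of collection sets no response in motion. Fractions would multiply the work without improving the average. Take the single 24-hour pool from each culture.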